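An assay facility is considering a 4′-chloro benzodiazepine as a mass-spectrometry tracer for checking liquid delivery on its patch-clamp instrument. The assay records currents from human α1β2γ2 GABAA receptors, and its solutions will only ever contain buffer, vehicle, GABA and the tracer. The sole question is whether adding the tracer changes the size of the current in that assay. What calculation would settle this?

Divide the current with tracer by the matched vehicle current at each concentration, using the assay's own solutions and timing. Each recording already sums all the tracer's actions, so the net percentage shift is 100 × (ratio − 1).

Some 4′-halogenated benzodiazepines give a ratio near one yet inhibit when flumazenil is present, which matters before declaring a compound inactive at the receptor. These solutions never contain an antagonist, and only the net shift is wanted. The ratio therefore answers the question directly. Run the standard curve and accept tracer concentrations whose shift lies within the assay's tolerance.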